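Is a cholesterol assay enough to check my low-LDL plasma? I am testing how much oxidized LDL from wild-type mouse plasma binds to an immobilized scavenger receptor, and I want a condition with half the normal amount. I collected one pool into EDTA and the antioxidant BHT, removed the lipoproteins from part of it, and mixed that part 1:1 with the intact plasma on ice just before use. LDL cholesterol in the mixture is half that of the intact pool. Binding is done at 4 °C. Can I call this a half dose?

The usual approach is to take a fall in cholesterol as an equal fall in oxidized LDL, and its flaw is that it assumes oxidation per particle stays constant. Relative to the control, total oxidized LDL ≈ LDL concentration × oxidation per unit of LDL. When LDL is lowered inside a wild-type mouse with the secretion blocker 4APP, the animal goes on oxidizing what is left. Half the LDL can then carry nearly twice the oxidation per unit, leaving exposure about the same. The evidence for that is narrow, but it is good reason to measure oxidized LDL per mL after dosing animals.

You, however, lowered LDL by mixing portions of one protected pool on ice. The particles in both tubes have the same history, and no animal is acting on them after the dilution. EDTA, BHT and the cold suppress further oxidation. Your calculation is therefore 0.5 × 1 = 0.5, and yes, you can call it a half dose.

Go ahead in the ordinary way.

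1. Confirm that the depleted portion has negligible cholesterol, and that any salt or reagent used to remove the lipoproteins is gone.
2. Keep EDTA and BHT matched between the portions, replacing any lost during preparation.
3. Make each 1:1 mixture fresh, and keep it on ice beside the intact plasma.
4. Measure LDL cholesterol in both, in replicate on the same plate. Accept the mixture if the ratio is 0.5 within your assay's precision.
5. Load equal volumes in the binding assay, and include the depleted portion alone to measure background.
6. Report the dose relative to the intact pool, noting that the other lipoproteins were diluted too.

Binding itself need not halve, since receptors can saturate. As a check on how much you put into the wells, though, your cholesterol measurement is sufficient.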